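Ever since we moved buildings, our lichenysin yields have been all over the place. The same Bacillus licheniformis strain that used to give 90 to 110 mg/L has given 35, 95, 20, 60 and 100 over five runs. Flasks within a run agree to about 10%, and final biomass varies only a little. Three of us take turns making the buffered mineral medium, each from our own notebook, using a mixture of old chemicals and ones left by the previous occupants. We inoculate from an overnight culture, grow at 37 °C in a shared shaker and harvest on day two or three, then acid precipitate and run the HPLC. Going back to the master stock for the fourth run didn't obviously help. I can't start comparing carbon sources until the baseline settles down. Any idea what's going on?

My best bet is that you're making three different media. Flasks agree within runs, so look at what each run shares. Iron and manganese can change lipopeptide yield with little effect on biomass, and different hydrates, oxidized iron stocks or precipitation with phosphate all alter their supply. Compare notebooks and bottles, and match the five yields to who made the medium. Then adopt one recipe with fresh salts, one purified water source and a checked final pH, adding filter-sterilized metals after autoclaving.

Next comes timing, since day two and day three can differ considerably. Fix the harvest hour, starter age and starting OD600, say 0.05.

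Recovery could also vary, because buffered medium resists acidification. Take each supernatant to a measured pH 2, chill overnight and extract the pellet twice with methanol. Include an aliquot of one frozen reference supernatant every time to expose workup or HPLC drift.

For the quickest test, run all three people's media beside the fresh recipe in triplicate, using one starter, sampling at 48 and 72 hours and processing everything together. If the media differ, swap ingredients, starting with the metals.

If they agree but later runs still wander, log the shaker's temperature and check whether anyone stops it or changes the speed. Start comparing carbon sources once three independent runs agree within about 15%.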